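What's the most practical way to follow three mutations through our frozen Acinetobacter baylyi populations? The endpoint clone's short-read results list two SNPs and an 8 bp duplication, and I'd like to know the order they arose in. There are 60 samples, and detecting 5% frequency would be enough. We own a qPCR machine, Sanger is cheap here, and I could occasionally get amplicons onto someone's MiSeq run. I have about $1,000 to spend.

I'd use amplicon sequencing on the shared MiSeq run. It detects 5% comfortably and handles all three mutations with one method, whereas Sanger traces become unreliable below about 15 to 20%.

- First, amplify and Sanger sequence all three sites from the ancestor and endpoint clone, allowing extension time for 3 kb. This tests your primers and confirms that the duplication adds just eight bases, since short-read results sometimes show a mobile element only as its duplicated target site. A much larger product would mean an element, which needs a junction assay.
- Design 200 to 250 bp amplicons with Illumina adapter tails, keeping the primers clear of the mutations.
- Extract DNA directly from a portion of each frozen stock, since regrowth can shift frequencies. Use about 1 to 10 ng with a high-fidelity polymerase for 20 to 25 cycles.
- Pool each sample's three products, clean them up and add dual indexes in about eight cycles. Agree on indexes with the run's owner first.
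- Include the ancestor, the endpoint clone, a water blank, and 5% and 50% mixtures.
- Aim for 2,000 reads per site per sample, or about 400,000 altogether. Count exact matches to each allele with some flanking sequence, because aligners can miscount short duplications.

Expect very roughly $600 to $900 for primers, enzyme and cleanup, provided the run space is free or cheap. Borrowing index primers saves the most.

If the next run is months away, allele-specific qPCR can reach 5%, though each assay needs optimising against known mixtures. If the sweeps are well separated, Sanger on every fifth or sixth sample may settle the order by itself.

Read the order from the trajectories, remembering that they show when each mutation became common rather than when it first occurred. If two rise together, genotype 24 to 48 colonies from a time point partway through the rise. Finding one mutation alone, alongside the double mutant, usually identifies the earlier one. Because A. baylyi is naturally competent, finding both single mutants could mean that they arose separately and then recombined.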